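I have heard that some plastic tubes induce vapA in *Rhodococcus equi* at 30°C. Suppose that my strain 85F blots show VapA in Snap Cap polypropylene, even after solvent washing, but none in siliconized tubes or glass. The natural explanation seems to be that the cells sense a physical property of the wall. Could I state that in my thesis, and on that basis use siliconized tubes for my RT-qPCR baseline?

Offer it only as a possibility. Certain tubes do activate vapA at 30°C, with strongly inducing polypropylene yielding about 70-fold more mRNA than glass, and the trigger is not a stable, easily extracted leachate. However, a short-lived or stubborn residue would fit your blots too. Siliconizing Snap Caps abolishes the protein induction, but equivalence to glass for mRNA remains unproven, so those tubes would need their own RT-qPCR comparison.

Write that induction depends on the culture tube, and grow your starter and 30°C baseline in glass.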